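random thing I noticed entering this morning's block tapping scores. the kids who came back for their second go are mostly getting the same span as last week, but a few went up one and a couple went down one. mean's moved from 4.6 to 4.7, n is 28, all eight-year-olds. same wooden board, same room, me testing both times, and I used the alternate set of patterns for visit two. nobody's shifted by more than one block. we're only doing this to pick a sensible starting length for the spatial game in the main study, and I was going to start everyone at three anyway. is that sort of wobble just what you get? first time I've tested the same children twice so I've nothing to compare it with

Yes, that's just what you get, and it sounds reassuringly stable. Span moves in whole blocks and usually hangs on one or two trials, so a child who can manage five about half the time will easily score four one week and five the next. Alternate patterns add a little variation too, since some paths are easier to remember than others of the same length.

The rise from 4.6 to 4.7 amounts to about three extra blocks across all 28 children. That could be chance or a touch of practice, and neither would affect your decision. A mean between four and five is also ordinary for eight-year-olds, so there's no need for a third visit.

Starting everyone at three is sensible. It gives most children a success or two before things get difficult, without spending long on easy trials. For the main study, I'd set it up like this:

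1. Give two practice trials at length two, with feedback, so that misunderstanding the game doesn't get mistaken for poor memory.
2. Let anyone who fails both opening trials at three drop back to two, so that they still get a score. Your lowest scores are the useful guide here, and if several children only reached two, or the main study includes younger ones, I'd simply start there.
3. Watch the first five or so children play the actual game. A screen, faster presentation or more locations can make it harder than the wooden board, but if nearly all pass three, carry on.

While you have the spreadsheet open, note how many went up, stayed the same and went down. Those counts, the two means and the fact that everyone stayed within one block are all you need for a line in your methods. If you also calculate a retest correlation, it may look more modest than you expect, because children of one age cover a narrow range of spans.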